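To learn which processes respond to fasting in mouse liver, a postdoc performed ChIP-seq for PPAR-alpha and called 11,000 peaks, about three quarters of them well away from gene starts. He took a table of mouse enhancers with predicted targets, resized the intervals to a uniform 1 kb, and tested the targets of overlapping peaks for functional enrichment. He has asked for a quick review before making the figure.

Peaks missing from the table should stay in the analysis. Their absence often reflects gaps in the catalog, and removing them costs sensitivity. Using only the nearest gene would keep them, but would miss enhancers that reach past their neighbors.

Combine the two rules. Peaks within 5 kb of a start site take the nearest gene, distal peaks in linked enhancers take all their listed targets, and all others take the gene with the closest start site. Restore the table's original intervals too, since stretching them to 1 kb is much more likely to worsen the result than improve it. Then use an enrichment test that accounts for the sequence length assigned to each gene.

Support for this approach comes from human data, so its benefit in mouse is uncertain. Check it on several mouse factors by asking whether it recovers their own GO process annotations, while rejecting unrelated terms of similar size, better than nearest-gene assignment does on the same peaks. With promoter peaks included, expect any gain to be modest.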